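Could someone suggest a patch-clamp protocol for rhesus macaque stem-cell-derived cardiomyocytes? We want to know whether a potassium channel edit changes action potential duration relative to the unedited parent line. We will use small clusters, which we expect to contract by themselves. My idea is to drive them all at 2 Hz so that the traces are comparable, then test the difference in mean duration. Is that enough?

Record each cluster's own beats before you stimulate it. Paced clusters can look alike even when their spontaneous action potentials differ in duration. This is known for immature human clusters of one background carrying KCNH2 N996I, with K897T on the same or opposite allele, so in macaque cells it is something to check. The likely explanation is that stimulation cuts short a voltage drift that differs between lines, although paced cluster recordings may just be too insensitive. Spontaneous recording helps in either case.

1. Choose two endpoints in advance, spontaneous and paced duration at 90% repolarisation (APD90), and correct for two tests.
2. Obtain a perforated patch and record stable beating with no holding current.
3. Pace near 1 Hz, if the intrinsic rate allows, using 3 ms pulses at 1.2–1.3 times threshold until APD90 settles. Going slower will not necessarily expose a hidden difference.
4. Report the fraction of each line captured at every rate. From around 2 Hz, human clusters that repolarise slowly can fail to follow, so your proposed rate could remove the very clusters you care about.
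5. Average ten or more consecutive beats per condition for APD90, cycle length, upstroke velocity and take-off potential. Read that last value just before the upstroke, because maximum diastolic potential can miss the voltage difference.
6. If the line with longer APD90 also beats more slowly, compare clusters with overlapping cycle lengths. Check any rate-correction formula against your paced data.

Should only spontaneous APD90 differ, test whether the gap shrinks within the same clusters on pacing before you blame the stimulus. Without clear shrinkage, low sensitivity remains possible, and field potentials from monolayers paced at 0.8 Hz are the first thing to try.

Replace the 2 Hz design with spontaneous recording followed by pacing near 1 Hz, and judge the edit on both.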